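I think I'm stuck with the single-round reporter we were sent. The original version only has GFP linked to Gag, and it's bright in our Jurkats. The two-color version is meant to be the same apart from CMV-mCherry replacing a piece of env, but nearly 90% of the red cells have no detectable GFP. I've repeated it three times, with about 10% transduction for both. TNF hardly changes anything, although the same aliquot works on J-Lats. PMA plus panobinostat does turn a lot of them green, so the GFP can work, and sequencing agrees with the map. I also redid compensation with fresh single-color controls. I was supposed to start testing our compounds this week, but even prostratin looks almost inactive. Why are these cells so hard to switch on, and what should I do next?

I suspect the CMV-mCherry cassette is creating artificial latency. Most of env lies in the tat/rev intron, where a cassette can deplete both proteins even with their exons intact. Gag-GFP needs Tat for transcription and Rev for RNA export. PMA plus panobinostat can override low Tat, so that rescue doesn't validate the reporter.

Not every env insert does this, so I'd check these in order:

- See whether the cassette lies between the tat/rev coding exons, and compare both maps for the RRE, second exons and splice sites.
- Transfect transduced cells with Tat, Rev or empty vector, plus a third-color marker. If they're limiting, Tat should turn more cells green, while Rev mainly boosts GFP after stimulation. A damaged RRE wouldn't respond.
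- Transfect both reporters into 293Ts and measure spliced tat/rev by RT-qPCR on DNase-treated RNA, normalized to gag. Much less from the two-color version supports a design defect.

Hold off screening with this construct, because you'd risk discarding active compounds. Start this week in J-Lats, ideally two clones, with TNF, prostratin and a viability stain. Meanwhile, ask the sender whether TNF ever worked for them, and request a dual reporter with the cassette downstream of the second tat and rev exons, such as HIV-GKO, even though that sacrifices Nef. Check its TNF and prostratin responses at the same 10% transduction, since higher doses can lower the latent fraction.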